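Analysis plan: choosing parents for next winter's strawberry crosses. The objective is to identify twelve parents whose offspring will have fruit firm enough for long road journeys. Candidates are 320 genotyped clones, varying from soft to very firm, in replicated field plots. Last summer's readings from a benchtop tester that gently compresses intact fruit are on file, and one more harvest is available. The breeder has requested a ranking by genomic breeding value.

Base the ranking on separate nine-point hand scores for skin and flesh, collected this harvest. Whole-fruit compression can carry much weaker genetic signal, which would make the parent choices less reliable. Assessors will practise a standard thumb rub and gentle squeeze together, then score freshly picked berries after the tester has read them. Each trait gets its own prediction model, using means adjusted for date and assessor. Because support for this choice is limited, we will compare heritabilities and predictive ability over 100 random 80:20 splits. Compression replaces the scores only if it does at least as well on both.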